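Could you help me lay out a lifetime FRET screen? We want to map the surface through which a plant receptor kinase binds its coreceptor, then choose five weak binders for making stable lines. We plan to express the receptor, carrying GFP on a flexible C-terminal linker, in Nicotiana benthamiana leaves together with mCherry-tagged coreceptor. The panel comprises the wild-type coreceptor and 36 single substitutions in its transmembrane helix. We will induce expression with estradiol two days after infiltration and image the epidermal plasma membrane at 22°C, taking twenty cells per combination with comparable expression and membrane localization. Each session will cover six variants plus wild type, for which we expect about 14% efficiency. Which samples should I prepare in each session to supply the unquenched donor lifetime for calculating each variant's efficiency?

What must the reference represent? I need the lifetime that this GFP would have in the same setting without an acceptor. Free GFP has a different environment, and a weak binder may still quench, so the natural candidate is receptor-GFP expressed alone.

Could the coreceptor change that lifetime without energy transfer? If so, I would need an unlabeled coreceptor in the reference. However, GFP's chromophore is shielded within its barrel, and the flexible linker makes a forced contact on binding unlikely.

Might each variant need its own reference? The substitutions lie within the membrane, on a different protein from the GFP. I see no plausible direct route by which they would change its intrinsic lifetime.

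Could abundance or location separate the reference from the samples? Lifetime is largely independent of donor concentration, and transfer between identical GFPs ordinarily leaves it unchanged. Acceptor density and mistrafficking could alter quenching, but you are already selecting comparable expression and membrane localization.

What about differences between days? Temperature is fixed, but plants and instrument response can drift. With an illustrative 2.5 ns donor, wild type shortens the lifetime by only 2.5 × 0.14 = 0.35 ns, so I would not borrow a reference from another session.

What would I prepare, then? I would use the usual donor-only sample in every session: the same receptor-GFP construct without coreceptor, infiltrated into the same batch of plants, induced and imaged alongside the six variants and wild type. Measure twenty cells and use their mean to calculate each efficiency as one minus the ratio of the sample lifetime to the donor-only lifetime. I am confident that this one reference will serve the whole session, with wild type near your expected 14% and weak binders closer to zero.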